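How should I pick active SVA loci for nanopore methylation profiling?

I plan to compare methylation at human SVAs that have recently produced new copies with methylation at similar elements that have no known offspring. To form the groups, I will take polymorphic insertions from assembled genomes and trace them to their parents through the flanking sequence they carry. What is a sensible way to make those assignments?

Best answer: People usually require 30 bp and a unique match, which could put active parents among your controls. These insertions carry transductions as short as 9 bp, and longer ones can align in several places.

Compare short 3′ segments with candidate parents and their flanks, looking for the parent's target-site duplication (TSD) within the segment. Where hits compete, filter on identity, then reject as origins any followed by poly(A) or bracketed with an SVA by one TSD pair. A rejected copy may still be the immediate parent.

Profile the supported parents, flag those resting on short matches, and keep unresolved candidates out of your controls.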